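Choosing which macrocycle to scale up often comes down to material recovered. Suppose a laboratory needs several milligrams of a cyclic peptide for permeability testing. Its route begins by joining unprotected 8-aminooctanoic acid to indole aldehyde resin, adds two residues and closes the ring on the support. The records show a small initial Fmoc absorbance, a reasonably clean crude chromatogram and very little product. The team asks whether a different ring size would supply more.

Product mass arises from the number of chains anchored and the fraction carried successfully through synthesis. A weak initial absorbance with clean product points toward anchoring, which should be improved before the ring is redesigned.

For this poorly soluble linker, perform reductive amination in acetic acid/methanol (3:2) over 3 Å sieves. Substituting the seemingly apt trimethyl orthoformate cuts loading to something like one third. That estimate is provisional and can be checked on a divided batch.

Take up 2.4 mmol of linker in 7.5 mL of glacial acetic acid. Shake it with 150 mg of resin, 5 g of sieves and 5 mL of dry methanol (37 °C, 18 hours). Once the sieves have been removed, stir with 3.6 mmol of NaBH3CN in 2.5 mL of dry methanol (room temperature, 18 hours), letting hydrogen and any HCN escape into a fume hood.

Remeasure Fmoc loading on washed, protected resin, and express product yield per millimole anchored. Only then compare ring sizes, remembering that C4 and shorter linkers close poorly or fail however well they load.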